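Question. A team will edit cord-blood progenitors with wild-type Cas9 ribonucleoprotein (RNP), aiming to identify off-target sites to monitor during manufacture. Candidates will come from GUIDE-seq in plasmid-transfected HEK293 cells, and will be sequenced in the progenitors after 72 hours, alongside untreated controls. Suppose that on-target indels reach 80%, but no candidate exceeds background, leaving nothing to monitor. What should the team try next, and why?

Model answer. Failed delivery is the obvious suspect, but 80% editing at the target rules it out. The weakness is that the search takes place under different conditions from the test. A model that exaggerates an effect in total can still distribute it differently, so its most affected locations need not be those most affected in real use. Anything that it overlooks goes unmeasured.

Here the exaggerating model is the cell line, with its prolonged Cas9 expression. Its tag assay may fail to record rare breaks, and the progenitors may favour other sites, perhaps because their chromatin, repair and delivery differ. The team could therefore abandon monitoring while its product carries unseen edits. This is known to be possible, though its frequency is unknown.

The next step is to nominate sites by an independent route, because computationally predicted sites can be edited in primary cells even when all the GUIDE-seq hits are negative. The team should search the genome with a tool such as COSMID, permitting up to three mismatches in the 19 bases nearest the PAM, and pool both lists. The resulting dozens of sites should all be deep-sequenced in progenitors edited under manufacturing conditions, with a matched background for each site. Signals may be well below 1%, so weak ones need confirming in independent donors. If any are confirmed, the team should try high-fidelity Cas9 and resequence them, checking that on-target editing and viability are preserved.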